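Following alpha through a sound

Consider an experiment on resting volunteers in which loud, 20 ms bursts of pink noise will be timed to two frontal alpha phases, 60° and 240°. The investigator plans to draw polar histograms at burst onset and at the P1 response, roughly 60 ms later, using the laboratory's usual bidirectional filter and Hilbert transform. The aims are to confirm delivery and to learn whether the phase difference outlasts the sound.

The two aims require different evidence. Delivery is judged at onset, where zero-phase and causal estimates both place well-targeted conditions at their intended angles. At P1, the answer depends on the analysis. Bidirectional, zero-phase filtering shows means that almost coincide, while causal estimation shows means that remain almost opposite. The planned histograms alone would therefore make successful delivery look like failure.

Draw each histogram twice from identical trials. A suitable causal partner to the usual analysis is the endpoint-corrected Hilbert transform. Take the Fourier transform of an unfiltered segment that stops at the latency being studied. Discard its negative frequencies, double its positive ones, and multiply by the complex response of a causal filter passing 0.75 to 1.25 times the volunteer's alpha frequency. After inversion, the angle of the closing sample is the phase estimate.

Neither P1 histogram settles what the underlying rhythm is doing, so each should carry its method in the caption. Provided both onset estimates center near 60° and 240°, the investigator should retain the recordings and publish the two P1 plots side by side.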